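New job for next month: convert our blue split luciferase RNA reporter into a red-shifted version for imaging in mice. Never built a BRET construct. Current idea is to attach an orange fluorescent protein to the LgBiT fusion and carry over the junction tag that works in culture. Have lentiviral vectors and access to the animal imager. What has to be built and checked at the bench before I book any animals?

Your plan is reasonable, but build a small panel and choose by photons above 600 nm, since those are what get through tissue. I'd use CyOFP1, the acceptor in Antares, because it absorbs NanoLuc's blue light well and emits near 590 nm. Put it before LgBiT, after it and on both sides, with linkers of roughly two to five residues for efficient transfer. Keep the flexible linker to the coat protein, and use your blue reporter and intact Antares as benchmarks.

Transfect each with the SmBiT partner and record emission spectra, using the blue reporter to correct for donor bleed-through. Compare tagged RNA against untagged RNA and a hairpin-binding mutant. The added bulk may spoil your junction's geometry, so include a tag with one extra base pair between the hairpins (one base on each strand). If the window still shrinks, vary that spacer in 2 bp steps across a helical turn, or move CyOFP1 to the SmBiT fusion. Keep going past a dark spacer, because in a rigid junction a half turn can point the halves apart despite flexible linkers, while a full turn may partly restore signal. Confirm that light follows RT-qPCR through an induction or knockdown, and that the RNA's half-life is unchanged.

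Next, make stable lines at an MOI around 0.3 and sort for modest expression, since excess protein raises background. Sequence the integrated tag and fusions, because lentivirus can delete repeats. Two CyOFP1 copies should have different codons for the same reason. Check that the signal holds for as long as your study will run.

Finally, take a dilution series of about a thousand to a million cells to the animal imager in a black plate. Image at 37 degrees with open and red filters, both uncovered and under 2 to 10 mm of tissue phantom or raw meat. Use fluorofurimazine, whose solubility allows higher dosing in mice than furimazine, or cephalofurimazine if your target is brain.

I'd book once a realistic cell number at your target depth beats the blue reporter and gives around fivefold over the mutant tag. Start with three mice carrying reporter and control cells on opposite flanks, imaging every minute or two after substrate to find the peak.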